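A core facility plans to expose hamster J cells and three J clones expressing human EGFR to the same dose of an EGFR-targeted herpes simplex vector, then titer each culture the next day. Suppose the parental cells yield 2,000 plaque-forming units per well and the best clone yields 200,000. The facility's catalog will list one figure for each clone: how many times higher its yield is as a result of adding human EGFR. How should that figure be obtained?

**1. When would parental J cells be a misleading control for this virus?**

They would mislead if their yield were taken to represent nonspecific entry. EGFR-targeted herpes simplex virus replicates at a low level in J cells without human EGFR, probably by entering through hamster EGFR, and the anti-EGFR antibody cetuximab cuts that yield to background. Anyone who wants to call a parental signal nonspecific must therefore first test both parental and engineered cells with and without a blocking antibody, alongside an equal amount of isotype control.

**2. Does that affect the figure the facility wants?**

It does not, because the catalog reports the gain from adding human EGFR. The baseline for that gain is whatever the cells yield before the human receptor is added, by every route available to them. The parental line supplies exactly this. Whether its 2,000 units arise through hamster EGFR, another molecule or nonspecific uptake, they belong in the denominator. Substituting cetuximab-blocked parental cells would remove part of the true starting yield and overstate the gain.

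**3. What should the facility do, and what should it report?**

Seed equal numbers of parental cells and cells of each clone in replicate wells. Expose them to the same dose from one virus stock, wash them alike, and harvest them at the same time. Titer all samples on the same indicator cells, using dilutions that give countable plaques for the parental samples as well. Then calculate, within each run:

Fold gain = yield from the clone ÷ yield from parental cells.

Repeat on separate days and summarize the ratios with their geometric mean and spread. With the supposed values, the best clone gives 200,000 ÷ 2,000 = 100. The facility should run the ordinary comparison without antibody arms and list that clone as giving 100 times the parental yield.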